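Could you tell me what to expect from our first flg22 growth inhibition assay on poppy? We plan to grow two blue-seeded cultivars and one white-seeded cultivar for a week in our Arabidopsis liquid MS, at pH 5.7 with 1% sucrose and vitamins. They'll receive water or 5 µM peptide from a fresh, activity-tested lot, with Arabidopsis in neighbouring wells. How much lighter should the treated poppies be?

Most people would worry about degraded peptide, but your tested lot takes care of that.

I'd look instead at your use of one species' recipe to judge another. Working ranges differ, so a capable newcomer can score badly under conditions that suit the standard. Some RNA-making enzymes, for example, seem feeble in the alkaline buffer devised for the familiar T7 enzyme, yet work well in mild acid.

Your medium is that buffer and Arabidopsis is T7. I'd expect a convincing control, with weak, erratic or absent inhibition in the poppies, tempting you to call some insensitive.

The particular trouble in poppy appears to be the 1% sucrose, which can mask the response. Sugar may make up for growth lost to defence, though that is untested and few cultivars have been examined. Without it, expect treated seedlings to be roughly a quarter lighter.

You can germinate on sucrose, but leave it out of the treatment liquid. On your first run, include both 0% and 1%, each with water and peptide, at the same MS strength and with neither refreshed. Weigh at least eight seedlings per group, and repeat before blaming any missing response on genotype.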